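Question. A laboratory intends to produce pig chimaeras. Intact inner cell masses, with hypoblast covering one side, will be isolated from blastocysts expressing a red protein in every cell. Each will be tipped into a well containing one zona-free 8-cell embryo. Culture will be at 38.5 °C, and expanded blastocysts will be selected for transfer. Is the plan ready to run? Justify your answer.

Model answer. The procedure treats an asymmetric tissue as though all its surfaces were equivalent. Where one surface is a polarised epithelium, enclosure may depend on the host contacting it early, probably because the host's own epithelium cannot later extend over it.

Hypoblast, or primitive endoderm, is such a surface, and tipping will sometimes leave it facing outward. In the mouse it then persists in place of trophectoderm, giving blastocysts that implant but fail before term. This is only a suspicion for pigs, but selection by expansion could admit defective embryos and understate the donors' potential.

The plan first needs a pilot of the mouse solution, which is to place endoderm against the blastomeres and epiblast away from them. The uniform red label cannot guide this, so a live hypoblast reporter is required. Pairs should be oriented under fluorescence, attached with phytohaemagglutinin (initially 300 µg/ml), rinsed and rechecked. Reversed pairs provide the comparison. Transfers should proceed if hypoblast-first aggregates show continuous CDX2-positive trophectoderm around all donor cells, with no reporter at the surface.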